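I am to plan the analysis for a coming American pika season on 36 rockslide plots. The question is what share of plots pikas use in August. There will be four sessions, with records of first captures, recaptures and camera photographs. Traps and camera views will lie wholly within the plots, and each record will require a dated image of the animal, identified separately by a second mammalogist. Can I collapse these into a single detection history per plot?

Three kinds of evidence make me think about what pooling would assume. The standard model lets me miss a pika, but it takes every detection as true. That matters in surveys of calls, scat and haypiles, where giving each sign true and false detection rates cuts estimated initial occupancy by roughly a quarter. A neighbor's call might be placed inside the boundary, or old pellets might pass for fresh. With those records I would grade the observations and report two estimates.

What could be false in mine? The species is independently confirmed from an image. The date puts the animal there in August. The placement of traps and cameras puts it inside the plot. Every record would be unambiguous, which leaves no false detection rate to estimate.

Pikas can still avoid a trap or slip past a lens, and the four sessions let me account for that. I will enter a 1 for any session with a capture or photograph, enter 0 otherwise, and fit the standard occupancy model.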